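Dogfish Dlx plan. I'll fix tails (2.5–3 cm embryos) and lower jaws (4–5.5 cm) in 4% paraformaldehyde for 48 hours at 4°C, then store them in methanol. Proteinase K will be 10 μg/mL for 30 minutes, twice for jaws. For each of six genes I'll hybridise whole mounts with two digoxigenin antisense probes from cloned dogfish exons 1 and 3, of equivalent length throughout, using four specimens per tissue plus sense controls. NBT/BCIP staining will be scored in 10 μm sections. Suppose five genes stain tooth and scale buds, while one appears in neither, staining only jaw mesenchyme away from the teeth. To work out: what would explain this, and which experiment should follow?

The jaw mesenchyme staining is the most useful part of that result. A poorly labelled or poorly hybridising probe could give you blank buds, but this gene's probes would have produced a localised signal in the very same jaws. With clean sense controls, two species-matched probes and comparable lengths across genes, probe failure is an unlikely explanation. Very weak bud expression could still fall below detection, but that would remain a real difference from the other five genes. Cross-hybridisation to another Dlx transcript is also a poor explanation for the mesenchymal signal, because it should have stained the buds too.

I also considered access, since well-fixed whole mounts can resist probe entry, while proteinase K can strip superficial epithelium. Either problem would have to affect one gene consistently while sparing five others with similarly sized probes in identically treated tissue. Those five show that the buds are present, accessible and retain RNA, and your sections will show whether the epithelium is intact. The tails lack an internal positive for the sixth gene, so that negative is slightly weaker, but it is still well supported.

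The likeliest explanation is real regulatory divergence: five Dlx genes are used in both tooth and scale development, while the sixth is not detectably expressed in either at these stages and retains a separate role in the jaw. Sharing both the active genes and the exception fits a common developmental programme for teeth and scales, although it doesn't tell you which evolved first.

I would next run in situ hybridisation on sections of teeth and scales matched by bud stage, from placode through early mineralisation, comparing epithelial and mesenchymal domains. Put the sixth gene alongside its genomically linked Dlx partner on adjacent sections, keeping jaw mesenchyme as the positive control. That will test whether the two organs deploy the genes in the same order and compartments, and whether the sixth stays off throughout. You don't need to remake the probes first.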